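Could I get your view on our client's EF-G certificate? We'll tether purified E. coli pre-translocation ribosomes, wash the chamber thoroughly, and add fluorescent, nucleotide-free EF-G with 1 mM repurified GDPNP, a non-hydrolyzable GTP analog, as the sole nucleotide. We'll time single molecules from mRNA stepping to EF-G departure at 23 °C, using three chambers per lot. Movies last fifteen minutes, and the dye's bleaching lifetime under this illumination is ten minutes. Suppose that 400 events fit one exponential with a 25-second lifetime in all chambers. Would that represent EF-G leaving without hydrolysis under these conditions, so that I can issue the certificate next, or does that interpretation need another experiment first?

We see a fluorescent spot vanish, so our first concern is whether the dye could be dying while EF-G stays put. With a ten-minute bleaching lifetime and a 25-second observed lifetime, bleaching accounts for only about 4% of the disappearances. Subtracting its rate gives a dwell of about 26 seconds, a shift comparable to the 5% statistical uncertainty on 400 events. Fifteen-minute movies span 36 lifetimes, so we lose very little to truncation either.

The more serious rival is ordinary hydrolysis fed by stray GTP. That could matter disproportionately, because we select ribosomes that actually step, and GTP drives stepping efficiently. But we would need a source. The factor is nucleotide-free, the wash removes GTP left from assembling the complexes, and the analog is repurified and present at 1 mM to compete with any remaining trace. We would also expect a GTP-driven factor to leave within about a second, giving a fast population that our single 25-second exponential does not show.

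Could the analog itself be cleaved? Its imido linkage strongly resists GTPases, and we have no reason to invoke cleavage on this timescale when a noncovalently bound factor can simply dissociate. GDPNP should slow release considerably, but it need not prevent it. If the nucleotide occasionally slipped out first and EF-G followed, that would still be departure without hydrolysis.

We might also be timing unproductive binding or the loss of whole ribosomes. Starting the clock at mRNA stepping ties each event to translocation, while tether failure this fast would visibly strip the surface within the first few minutes. Agreement across three chambers also argues against one bad surface or wash.

We can issue the certificate on that result without another experiment. I am confident it would represent EF-G leaving without hydrolysis, with an observed lifetime of about 25 seconds after mRNA stepping, in 1 mM GDPNP at 23 °C.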